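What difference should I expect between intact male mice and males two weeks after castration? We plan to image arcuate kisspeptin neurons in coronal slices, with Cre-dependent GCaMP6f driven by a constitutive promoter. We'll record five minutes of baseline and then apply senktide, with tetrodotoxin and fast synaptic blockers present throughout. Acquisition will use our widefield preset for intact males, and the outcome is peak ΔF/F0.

Many people would worry about excitation relayed from neighboring cells, but your blockers should largely remove it.

Look instead at carrying a preset from one physiological state into another. Equal amounts of a sensor needn't give equal signals, because its output also depends on conditions inside the cell between events. If those conditions lift the resting signal, a detector with a fixed ceiling records only the bottom of each response. Here hormonal state can move the baseline, and your camera supplies the ceiling.

The direction has to be known from experience with these cells: gonadectomized tissue rests several times brighter, with apparently similar GCaMP6f protein and no increase in baseline event frequency. A change in calcium homeostasis may explain this, but hasn't been demonstrated. Plan for this difference, although its size is uncertain and its persistence in tetrodotoxin needs checking.

With firing intact, the senktide response is stronger after castration, but that may not hold under your blockers. On your preset it may come out flat-topped, and look equal to the intact response or even smaller.

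Try your strongest stimulus on both groups before collecting data. If they can't share a setting, leave exposure and gain alone and lower the light for castrated slices until the baseline histograms match. Begin with the 90th percentile of pixel values under about 30% of full scale; intact slices may need nearly full power. Read ΔF/F0 cautiously, since a higher resting level shrinks the same absolute rise. Measure the power at each setting, and check that bleaching is comparable and that no cell saturates at its peak.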